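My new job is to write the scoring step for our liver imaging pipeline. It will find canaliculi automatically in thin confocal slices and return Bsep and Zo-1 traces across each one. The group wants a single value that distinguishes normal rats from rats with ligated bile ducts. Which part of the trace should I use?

The middle is tempting, but center ratios and inside/total separate these groups less well than junction ratios, probably because empty lumen and Bsep-depleted microvilli both look dim.

I'll filter on Zo-1 and keep each image's 20–30 best traces by peak symmetry and valley depth, since otherwise controls can disagree. My numerator will be Bsep within 0.5 µm windows on both Zo-1 peaks. My denominator will sum near (0.5 µm) and deeper (1 µm) cytoplasmic windows on both sides. Variance wins for hand-drawn lines, but ours are automatic, so I'm coding the junction ratio.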